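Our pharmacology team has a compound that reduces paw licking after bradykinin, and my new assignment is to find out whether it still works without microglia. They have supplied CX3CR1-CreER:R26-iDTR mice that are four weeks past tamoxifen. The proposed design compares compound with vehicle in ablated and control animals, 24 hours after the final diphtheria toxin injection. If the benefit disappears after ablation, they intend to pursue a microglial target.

Suppose the compound really acts on macrophages in the dorsal root ganglia. The toxin removes those as well, despite the weeks since tamoxifen. At 24 hours the benefit could vanish, and we would chase the wrong cell.

I can use the difference in recovery speed. Ganglion macrophages regain their numbers three days after the final injection, when the cord still has few microglia. I will therefore put compound dosing, bradykinin and scoring together on that day.

This schedule rests on sparse evidence, so I want preliminary counts before toxin and on days 2 through 4, from about six mice each. I will also take tissue from every drug and vehicle group after scoring. For both sets, I will divide cell densities by control values, using Iba1 in dorsal horn and lumbar ganglia and F4/80 in paw skin. Ganglia and skin should approach one while the cord stays low.

Even then, newly returned macrophages might respond abnormally, and any microglial action could be in the brain. I also need enough licking left after ablation to detect a drug effect.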